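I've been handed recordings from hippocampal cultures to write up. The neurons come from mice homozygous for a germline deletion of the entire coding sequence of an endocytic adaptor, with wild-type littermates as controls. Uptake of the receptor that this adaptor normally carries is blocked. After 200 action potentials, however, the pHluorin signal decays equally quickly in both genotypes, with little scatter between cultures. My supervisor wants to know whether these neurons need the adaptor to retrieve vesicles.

Could leftover protein be sustaining retrieval? That happens in clathrin knockdowns, where a quarter of the usual amount can support retrieval although transferrin uptake has largely failed. Labs differ on this, so anyone with a knockdown should check by plotting both processes against measured protein. But these mice never had the coding sequence. There is no leftover adaptor and no deeper depletion to try. I'll compare the normalized initial decay slopes as usual, give the confidence interval for the difference, and report that these neurons retrieve vesicles without this adaptor under our conditions.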